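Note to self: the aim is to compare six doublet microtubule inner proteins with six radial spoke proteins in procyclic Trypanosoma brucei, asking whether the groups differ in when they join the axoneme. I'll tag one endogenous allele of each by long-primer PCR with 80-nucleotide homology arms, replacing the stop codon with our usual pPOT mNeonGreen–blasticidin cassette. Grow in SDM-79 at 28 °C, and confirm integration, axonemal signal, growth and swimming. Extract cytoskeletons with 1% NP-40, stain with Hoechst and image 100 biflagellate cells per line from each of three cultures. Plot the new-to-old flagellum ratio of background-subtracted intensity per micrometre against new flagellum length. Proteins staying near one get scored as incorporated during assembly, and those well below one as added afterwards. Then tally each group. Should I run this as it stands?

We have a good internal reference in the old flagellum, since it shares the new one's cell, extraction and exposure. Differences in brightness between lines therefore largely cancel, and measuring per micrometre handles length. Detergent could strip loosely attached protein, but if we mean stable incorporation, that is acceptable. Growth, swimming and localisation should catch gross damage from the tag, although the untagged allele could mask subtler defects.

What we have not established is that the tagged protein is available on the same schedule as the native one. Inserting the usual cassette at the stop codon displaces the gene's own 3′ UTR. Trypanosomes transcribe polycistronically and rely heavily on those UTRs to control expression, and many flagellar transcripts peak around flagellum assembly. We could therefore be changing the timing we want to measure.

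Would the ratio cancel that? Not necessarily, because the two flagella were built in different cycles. We should follow a changed schedule through to each score. A tagged copy made too late could fill leftover sites and look like a late addition. Equally, a protein that normally arrives late because it is made late could now enter the growing axoneme and give a ratio near one. That error would be easy to overlook, because two evenly bright flagella look like successful tagging. All three cultures would reproduce it, and all our validation could pass.

Could a few trial proteins clear the whole panel? Each gene loses a different UTR, and each protein presents its C terminus to different partners, so a harmless tag on one says little about the next. We cannot tell which proteins, if any, would be affected, but with six per group, one or two wrong calls could create or erase a difference.

We should not run it as it stands. Let us also tag all twelve at the N terminus with mNeonGreen, in separate lines that keep the native 3′ UTRs, and score a protein as incorporated during assembly only when both fusions stay near one. Since either tag could interfere, any disagreement stays out of the tally until an antibody on untagged cells settles it.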